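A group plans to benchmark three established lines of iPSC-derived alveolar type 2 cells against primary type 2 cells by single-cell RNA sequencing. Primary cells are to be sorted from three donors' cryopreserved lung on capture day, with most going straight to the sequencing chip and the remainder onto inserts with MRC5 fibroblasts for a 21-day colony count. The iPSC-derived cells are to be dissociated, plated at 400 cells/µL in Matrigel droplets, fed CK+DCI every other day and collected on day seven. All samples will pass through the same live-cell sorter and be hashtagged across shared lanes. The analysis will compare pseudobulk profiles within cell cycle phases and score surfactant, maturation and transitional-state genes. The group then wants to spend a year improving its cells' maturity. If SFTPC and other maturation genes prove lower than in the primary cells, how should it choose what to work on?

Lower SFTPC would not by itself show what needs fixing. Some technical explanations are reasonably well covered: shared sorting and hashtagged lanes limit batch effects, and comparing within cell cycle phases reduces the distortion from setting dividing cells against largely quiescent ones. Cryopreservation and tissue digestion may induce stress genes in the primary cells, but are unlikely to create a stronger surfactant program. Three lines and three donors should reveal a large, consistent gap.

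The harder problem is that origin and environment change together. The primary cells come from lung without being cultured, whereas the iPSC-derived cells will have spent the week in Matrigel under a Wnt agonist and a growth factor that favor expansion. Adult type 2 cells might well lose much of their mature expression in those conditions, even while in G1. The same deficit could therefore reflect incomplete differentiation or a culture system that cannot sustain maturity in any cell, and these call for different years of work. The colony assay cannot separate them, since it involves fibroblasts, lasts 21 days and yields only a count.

Does that uncertainty make the gap unsafe to work on? It would if the benchmarking had put the derived cells under unusual conditions that depressed their markers. However, they are sequenced after an ordinary week in their own droplets, and the fibroblasts touch only the leftover primary cells. A reproducible deficit therefore describes the very cultures that the group wants to improve, measured against the state it wants to reach. The cause remains open, but trying interventions is a direct way to investigate it.

The group should run the comparison as planned and rank the maturation programs that are low in all three lines against all three donors, within matched cell cycle phases. Deficits confined to one line should come later. Because culture itself may explain part of the gap, the group should not label it failed differentiation. It should begin with quick changes to the medium and matrix, score them against the shared deficits, and move to the differentiation protocol for those that do not respond.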